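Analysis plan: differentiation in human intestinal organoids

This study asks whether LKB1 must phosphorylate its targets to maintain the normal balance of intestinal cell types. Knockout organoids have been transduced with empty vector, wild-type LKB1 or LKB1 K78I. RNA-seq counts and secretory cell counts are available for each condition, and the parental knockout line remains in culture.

Convention treats rescue by K78I as kinase-independent, but this allele reportedly keeps about 10% activity. In tumors, it can restore transcription and anti-PD-1 response without restraining growth. We will therefore add inactive D194A, which is expected to resemble the knockout transcriptionally, at matched expression. Because organoids may differ, we will check substrate phosphorylation with an assay sensitive to below 10% of normal. Each outcome will be scored as (mutant − vector)/(wild type − vector), using log expression for LKB1-responsive genes. Rescue confined to K78I will suggest a low activity requirement. Claiming independence will require D194A rescue.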